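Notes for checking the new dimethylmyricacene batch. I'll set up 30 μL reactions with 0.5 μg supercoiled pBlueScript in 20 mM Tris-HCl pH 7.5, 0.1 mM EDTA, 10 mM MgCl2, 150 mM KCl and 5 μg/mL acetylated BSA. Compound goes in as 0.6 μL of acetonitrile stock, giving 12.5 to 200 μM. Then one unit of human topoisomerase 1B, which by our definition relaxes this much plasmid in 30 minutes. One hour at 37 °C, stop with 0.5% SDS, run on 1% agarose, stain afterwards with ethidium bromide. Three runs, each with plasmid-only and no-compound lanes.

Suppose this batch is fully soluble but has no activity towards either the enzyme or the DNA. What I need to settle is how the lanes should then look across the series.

Let's start with what the enzyme can do. One unit relaxes this much plasmid in 30 minutes and we allow 60, so we have roughly a twofold margin. The 150 mM KCl and 10 mM magnesium suit human topoisomerase 1B, which needs no ATP.

With an inert compound, the only addition that could matter is the acetonitrile. We add 0.6 μL to 30 μL, giving 2% throughout the series. It would have to cut activity by more than about half to leave supercoiled substrate, which is unlikely at that level. Putting the same volume in the no-compound reaction keeps the comparison matched.

Could ethidium alter the pattern? It would change mobility if present during the run, but we stain afterwards, when the topoisomers have already separated.

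So we expect every lane from 12.5 to 200 μM to look like the enzyme-containing, no-compound lane. The fast supercoiled band should be essentially gone, replaced by a short ladder of slower, relaxed topoisomers near the nicked-circle position, with no trend across concentrations. Only the plasmid-only lane should retain the strong supercoiled band, and any nicked DNA in the starting preparation will appear in all lanes.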